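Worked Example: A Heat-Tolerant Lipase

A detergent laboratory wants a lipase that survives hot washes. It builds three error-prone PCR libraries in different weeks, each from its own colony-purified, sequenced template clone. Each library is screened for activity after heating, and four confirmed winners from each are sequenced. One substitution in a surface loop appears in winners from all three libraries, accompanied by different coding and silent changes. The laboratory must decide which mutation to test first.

A hurried tally can mistake inheritance for benefit when all the winners come from one library. A minor template variant or an early PCR error can spread through that library before screening, and it then turns up in winner after winner even if it is neutral. In that setting, one sequences about four unselected clones to see what was already common.

Here, however, the three libraries were made separately from separate template clones. They shared no plasmid preparation, amplification or cloning step through which one stray variant could have come to dominate them all. The loop substitution has been recovered independently, so its recurrence is good evidence, and the analysis can proceed in the ordinary way without extra control clones.

1. Align each winner with the parent and list every change, including silent ones. Count identical winners from one library once, because they are probably copies of a single clone.

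2. Rank the substitutions by the number of libraries in which they appear, and then by the number of distinct winners. The loop substitution, found in all three libraries, is the leading candidate.

3. Look through the other changes for different substitutions that lie close together or have a similar chemical effect. These form the next tier of candidates.

4. Introduce each candidate by itself into a clonally purified, verified parent, and confirm the construct by sequencing. This separates its effect from those of the mutations that accompanied it.

5. Express the mutants and the parent in fresh cells, and compare the activity that remains after the same heat treatment. If a candidate fails alone, test it with the changes that accompanied it, since its effect may depend on them.

The laboratory should build the loop mutant first. Its recurrence justifies that priority, and the direct comparison will establish how much heat tolerance it provides.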